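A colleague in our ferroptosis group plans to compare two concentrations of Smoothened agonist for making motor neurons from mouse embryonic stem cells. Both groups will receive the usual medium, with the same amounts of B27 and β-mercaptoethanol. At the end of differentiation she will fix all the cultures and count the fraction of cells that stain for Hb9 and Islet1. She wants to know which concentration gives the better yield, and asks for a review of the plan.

The ingredient worth a moment's thought is β-mercaptoethanol. When cultures like these are challenged with RSL3, it protects them, so their survival can be mistaken for intrinsic resistance to ferroptosis. Labs report differing results on that, and anyone setting up such a challenge should compare treatment with and without it.

Her cultures, however, go straight from differentiation into fixative. They receive no RSL3, and the outcome is cell identity, so there is no drug-induced death for the additive to conceal. At this stage she wants healthy cells, however the medium keeps them healthy. Taking it out could add stress and would tell her about a recipe she does not intend to use.

She should start both groups from the same cell suspension, match their density and solvent, and fix them on the same day. She should then count marker-positive nuclei as a fraction of all nuclei, blind to group, across independent differentiations. The plan can go ahead as written, with β-mercaptoethanol equal in both groups.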